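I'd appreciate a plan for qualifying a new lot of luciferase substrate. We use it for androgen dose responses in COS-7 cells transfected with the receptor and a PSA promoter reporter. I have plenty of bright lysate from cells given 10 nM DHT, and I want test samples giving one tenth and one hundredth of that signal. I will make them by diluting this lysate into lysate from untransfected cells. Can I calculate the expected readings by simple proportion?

Yes, proportion is the right expectation. Scaling down from 10 nM becomes unreliable when you lower the hormone given to living cells, because PSA transcription can almost vanish by 1 nM even though DHT binds tightly. Reports on that steepness are mixed, so check it with a hormone titration whenever you plan low-dose treatments. Your samples are diluted after lysis, when transcription is over, and you are simply changing the amount of finished enzyme.

1. Mix one volume of bright lysate with nine volumes of untransfected lysate. Repeat with that mixture to obtain the hundredfold dilution.

2. Read the undiluted sample, both dilutions and an untransfected blank in triplicate with each substrate lot. Keep the temperature and timing the same.

3. Subtract the blank, and compare each reading with the undiluted value multiplied by 0.1 or 0.01.

4. Accept the new lot if its linearity and brightness match the old one within your usual tolerance.

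If the readings depart from proportion, look for detector saturation, pipetting error or light leaking between wells.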